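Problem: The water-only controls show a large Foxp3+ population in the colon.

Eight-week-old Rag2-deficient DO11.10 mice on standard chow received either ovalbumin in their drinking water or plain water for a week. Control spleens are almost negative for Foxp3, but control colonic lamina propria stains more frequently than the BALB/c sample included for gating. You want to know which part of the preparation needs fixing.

The cells may be real. Without ovalbumin, these mice can exceed wild type in the Foxp3+ percentage of gut CD4+ cells, despite essentially no thymic and few splenic Tregs. Cross-reactive food or microbial antigens are the likely cause. Before changing your preparation, check that the population carries the transgenic receptor, is absent from the thymus and shrinks on purified diet. Helios, Neuropilin-1 and DNA demethylation can all look thymic here, so they cannot settle origin. Laboratories report mixed findings, so measure your own untreated baseline for every tissue and diet.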